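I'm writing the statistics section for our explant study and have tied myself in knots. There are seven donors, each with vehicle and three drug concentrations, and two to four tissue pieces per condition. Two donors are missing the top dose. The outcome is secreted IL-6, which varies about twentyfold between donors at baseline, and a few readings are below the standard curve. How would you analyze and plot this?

Analyze log IL-6 with a linear mixed model, using dose as a categorical fixed effect and random intercepts for donor and donor-by-dose. The log scale and donor term handle the baseline spread, while donor-by-dose stops pieces being counted as independent replicates. Your n is seven.

Compare each dose with vehicle using Dunnett's adjustment and Kenward-Roger degrees of freedom, and report geometric mean ratios with 95% confidence intervals. In R, lme4 and emmeans cover this. Keep the two incomplete donors, which is valid provided the missing doses weren't lost because of the response, such as toxicity.

For the low readings, re-assay at a lower dilution if possible. Otherwise, substituting half the lower quantification limit is reasonable for just a few. State how many there were and check the conclusion with a censored model, making that the main analysis if they cluster at the top dose. If the mixed model won't fit, average the logs per donor and condition and use paired t tests with Holm's correction.

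Plot each donor's geometric means as a connected line on a log axis, marking the quantification limit. Add a second panel showing ratios to vehicle with the model's intervals, and note that n is five at the top dose.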